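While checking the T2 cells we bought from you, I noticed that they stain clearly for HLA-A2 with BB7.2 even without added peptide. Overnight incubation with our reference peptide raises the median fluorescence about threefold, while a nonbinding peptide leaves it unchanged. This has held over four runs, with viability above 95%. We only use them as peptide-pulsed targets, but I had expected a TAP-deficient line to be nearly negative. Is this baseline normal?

Yes, that baseline is normal, and your cells are behaving as they should. T2 cells lack TAP, but HLA-A2 can still bind peptides that reach the endoplasmic reticulum independently, particularly fragments of signal sequences. Surface A2 is therefore reduced but readily detectable with BB7.2.

The meaningful check is the increase with a binding peptide. A reproducible threefold rise, no change with a nonbinder and viability above 95% make a good result, so no further testing is needed.

For use as targets:

1. Pulse about a million cells per mL with 1 to 10 µM peptide for one to two hours at 37°C in serum-free medium. Overnight loading is usually unnecessary, because T cells need far fewer complexes than a visible staining shift does.

2. Wash two or three times, so that free peptide doesn't carry over and load the T cells themselves.

3. Include unpulsed cells and cells pulsed with an irrelevant A2-binding peptide, which will reveal any background from alloreactivity, NK cells or recognition of this EBV-positive line.

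If you're comparing T cell sensitivity, titrate the peptide down into the picomolar range, since saturating doses hide differences. Keep your current staining figures as a benchmark for future thaws.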